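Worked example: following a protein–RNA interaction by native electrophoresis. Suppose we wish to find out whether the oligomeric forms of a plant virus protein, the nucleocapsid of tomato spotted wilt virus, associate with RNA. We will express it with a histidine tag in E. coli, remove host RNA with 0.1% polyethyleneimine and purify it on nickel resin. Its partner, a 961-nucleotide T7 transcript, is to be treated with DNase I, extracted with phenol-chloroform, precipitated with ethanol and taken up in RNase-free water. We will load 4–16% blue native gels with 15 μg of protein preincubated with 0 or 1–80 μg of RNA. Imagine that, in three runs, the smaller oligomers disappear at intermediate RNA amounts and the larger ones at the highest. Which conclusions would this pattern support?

Blue native electrophoresis keeps many complexes intact and separates them largely by size. A 961-nucleotide transcript is roughly 310 kDa and can carry many protein subunits, so an oligomer that binds it leaves its usual position and moves into larger, often diffuse complexes. Loss of a band therefore reports binding, provided the protein has not been destroyed.

Could protease in the RNA do that, with more RNA bringing more digestion? It would have to survive phenol-chloroform extraction and ethanol precipitation in useful amounts. The transcript comes from a defined enzyme reaction with little protease to begin with, and the extraction denatures and removes proteins. Digestion of 15 μg of nucleocapsid protein by what remains is not a realistic explanation.

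The pattern, reproduced in three runs, supports the conclusion that both small and large oligomers associate with RNA, either directly or by exchanging subunits with the bound pool. The smaller forms are depleted at lower RNA amounts, which suggests that they are recruited more readily, while the larger forms are drawn in when RNA is abundant.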